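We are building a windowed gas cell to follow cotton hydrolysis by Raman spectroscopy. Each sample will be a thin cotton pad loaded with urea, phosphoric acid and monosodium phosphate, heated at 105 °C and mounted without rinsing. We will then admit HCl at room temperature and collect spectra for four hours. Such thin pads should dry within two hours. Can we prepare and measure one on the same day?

Start the pads three days ahead. With your reagents, cotton that has had a shortened cure and no wash turns black almost the moment HCl gas reaches it, even at room temperature. The change is permanent, so you could lose the sample before collecting a useful spectrum.

A thin pad sheds water quickly, but that does not show that the cure is finished. Urea breaks down slowly at 105 °C, and being white itself, it can go unnoticed in a dry pad.

Hold the pads in a vented oven at 105 °C for 72 hours, which avoids the blackening. Expect a faintly brown surface that darkens only a little in the cell. Let the pads take up room moisture, which the hydrolysis needs, and mount them unwashed.

The shortest safe cure isn't established. To try a faster one, divide a few pads between it and the 72-hour cure, then give both sets identical humidity and HCl treatment, unwashed. Reject the faster schedule if it alone blackens. For your first spectra, load the oven on Monday and measure once the pads have been conditioned on Thursday.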